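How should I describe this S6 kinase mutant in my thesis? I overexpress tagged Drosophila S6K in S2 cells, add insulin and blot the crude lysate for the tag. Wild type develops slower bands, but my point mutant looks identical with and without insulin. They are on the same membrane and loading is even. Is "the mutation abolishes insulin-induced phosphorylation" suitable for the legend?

A mobility shift becomes visible only when enough of the protein moves away from the main band. Your mutant could retain a little phosphorylation and still give that picture. The wild-type lanes establish only that you can see a response of wild-type strength, so for now write "no shift was detected."

To go further, combine enrichment with phospho-specific detection. Prepare unstimulated and insulin-treated cells carrying your mutant, wild type, T398A or empty vector. Lyse them cold with phosphatase and protease inhibitors, and immunoprecipitate the tag from milligrams of protein, checking that the supernatant is depleted. Divide each eluate between a phospho-T398 blot and a tag blot.

A repeatable insulin-induced phospho-band, even a weak one, rules out "abolishes." If none appears, write "no detectable T398 phosphorylation," provided that you recovered similar amounts of mutant and wild type, wild type responded and the negative controls were clean. Other sites remain open.

This approach is borrowed from fission yeast Chk1, where the input is 10 mg. Find your own detection limit by diluting stimulated wild-type material.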